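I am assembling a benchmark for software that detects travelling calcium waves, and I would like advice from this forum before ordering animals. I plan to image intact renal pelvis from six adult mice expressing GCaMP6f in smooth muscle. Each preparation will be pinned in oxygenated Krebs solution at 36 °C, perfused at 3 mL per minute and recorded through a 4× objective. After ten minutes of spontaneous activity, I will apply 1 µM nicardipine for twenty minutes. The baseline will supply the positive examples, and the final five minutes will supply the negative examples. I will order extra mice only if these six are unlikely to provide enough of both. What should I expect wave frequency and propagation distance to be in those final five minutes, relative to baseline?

My first thought is that nicardipine blocks L-type channels, smooth muscle action potentials depend on them, and the waves should disappear. But a negative example needs the absence of travelling calcium signals, which is a stronger requirement than weakened contraction.

Could the drug simply fail to arrive? With an ordinary small bath, fifteen minutes at 3 mL per minute before scoring should give ample exchange, and 1 µM should substantially block L-type channels in such thin tissue. Could rundown silence the preparation anyway? I would not expect that within half an hour in warm, oxygenated Krebs.

The harder question is whether this tissue needs L-type channels to make a wave. The rhythm starts in proximal pacemaker cells, which draw on calcium stores and are relatively resistant to dihydropyridines. The pelvis also has T-type calcium channels and calcium-activated chloride channels, which can support depolarisation and its spread through gap junctions. Nicardipine at this concentration should leave much of that machinery working, so I cannot assume the pelvis will behave like the ureter.

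Might the surviving events be too faint or local to count? Some could be, especially distally at 4×. However, GCaMP6f is sensitive, and even a dim travelling event would be wrongly labelled as negative, penalising the best detectors.

I therefore expect waves to persist in most preparations, with frequency near baseline or modestly lower, and propagation over much of the baseline distance, though with lower amplitude and some distal failures. I am moderately confident about persistence and less sure about distance. Six mice should supply the positives, but this protocol is unlikely to supply enough clean negatives, and extra mice would not fix that.

I would order the six and add a final period in calcium-free Krebs with EGTA, continued until waves stop, as the source of negatives. I would label clips by blinded inspection rather than by treatment, and confirm on the first preparation that this final period is really silent.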